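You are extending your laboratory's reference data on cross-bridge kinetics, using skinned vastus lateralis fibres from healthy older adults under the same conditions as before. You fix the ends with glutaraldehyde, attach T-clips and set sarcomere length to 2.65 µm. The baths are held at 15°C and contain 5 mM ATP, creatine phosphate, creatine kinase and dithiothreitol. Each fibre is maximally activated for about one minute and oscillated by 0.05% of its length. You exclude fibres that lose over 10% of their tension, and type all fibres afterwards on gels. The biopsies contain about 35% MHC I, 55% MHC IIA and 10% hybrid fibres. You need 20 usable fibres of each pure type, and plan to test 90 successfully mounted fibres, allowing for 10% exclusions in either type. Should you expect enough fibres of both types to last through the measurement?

The slow fibres set the limit, because they are the scarcer pure type. Of 90 mounted fibres, I expect 31.5 to be MHC I and 49.5 to be MHC IIA, leaving about 28 and 45 after exclusions. Since I only learn the types afterwards, I also have to allow for the luck of the draw. Each fibre has a 31.5% chance of being a usable MHC I, which gives a standard deviation of about 4.4 fibres and roughly a 2% chance of finishing below 20.

Is there a reason for losses to run well above 10%? Skinned fibres can tear at their attachments, but fixing the ends and using T-clips reinforces exactly that region. Maximal activation can disorder sarcomeres, particularly when it is warm, prolonged or repeated, whereas mine lasts about a minute at 15°C. The oscillation amounts to less than a nanometre per half-sarcomere, far too little to cause stretch injury.

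Fast fibres consume ATP more quickly and tend to generate more tension, so they might fail preferentially. However, 5 mM ATP with a regenerating system should keep their cores supplied at this temperature, and dithiothreitol limits oxidation. They also have the larger margin. Even losing 30% of them would leave about 35.

The donors' age could make some fibres fragile, but those that break during dissection never count towards my 90, and the stated proportions already describe these biopsies. Picking sturdy fibres could shift the mix somewhat, although ageing tends to thin the fast fibres most, so that is unlikely to work against the slow ones. If slow fibre exclusions doubled to 20%, I would still expect about 25 and reach my target roughly nine times in ten. Nothing in these unchanged conditions suggests that they will.

I expect enough of both types, with near certainty for MHC IIA and perhaps 95% confidence for MHC I once I allow for variation between donors. I will test the 90 fibres as planned.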